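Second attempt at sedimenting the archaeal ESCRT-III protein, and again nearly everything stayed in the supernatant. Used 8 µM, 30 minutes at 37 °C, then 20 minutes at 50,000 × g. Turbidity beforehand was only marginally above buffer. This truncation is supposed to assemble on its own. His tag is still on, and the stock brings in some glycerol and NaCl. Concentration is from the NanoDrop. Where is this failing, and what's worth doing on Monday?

My best bet is that assembly is failing, since both turbidity and pelleting are low. The likeliest cause is too little protein for the salt and glycerol carried over. You may also have less than 8 µM, because ESCRT-III proteins often absorb weakly at 280 nm and nucleic acid inflates the reading. Next comes interference from the His tag. However, thin or short filaments could scatter little and also escape that spin.

On Monday, check the construct's extinction coefficient and A260/A280 (about 0.6 is clean), and confirm the concentration by BCA or against gel standards. Desalt into glycerol-free buffer with 50 mM NaCl, checking recovery in case it assembles on the column. Try 10, 20 and 40 µM at both 50 and 150 mM NaCl for an hour. If it comes from a thermophile, include a set at 50 to 60 °C.

Spin at 100,000 to 150,000 × g for 45 minutes, including your original condition, and load equivalent amounts of total, supernatant and pellet. Mark the tubes, as pellets may be invisible. If the original now pellets, the spin was limiting. If only the new mixes do, it was assembly.

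Meanwhile, cleave the tag from an aliquot overnight, if it has a site, as Tuesday's fallback. Negative-stain EM before spinning is the most direct way to distinguish filaments from aggregates.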